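A detector that depends on one local feature will overlook any form of its target that fails to display it.

The protein antithrombin binds certain 3-O-sulfated stretches of heparan sulfate, a sugar chain on cells. Deleting one sulfating enzyme can abolish that binding while most 3-O-sulfate remains in other stretches. The cells appear to have lost a modification that they largely retain.

Similarly, a sensitive metal stain can leave brain tissue unmarked even though mass spectrometry finds silver, mercury or bismuth in the next section. The stain probably responds to only some chemical forms. Both negatives say less than they seem to.

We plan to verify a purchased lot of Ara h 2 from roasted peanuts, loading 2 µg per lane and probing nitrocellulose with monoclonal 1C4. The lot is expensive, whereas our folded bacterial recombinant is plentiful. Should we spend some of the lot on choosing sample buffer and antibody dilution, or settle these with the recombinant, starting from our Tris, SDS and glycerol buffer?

The cheaper route tunes a single-site detector on one form and then trusts it on another, so any blind spot would go unnoticed.

| Detector | Sees | Can miss |
|---|---|---|
| Antithrombin | Certain sulfated motifs | Other 3-O-sulfated motifs |
| Metal stain | Certain inorganic deposits | Probably other chemical forms |
| 1C4, without reductant | Recombinant Ara h 2 | Roasted-peanut Ara h 2 |

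The starting buffer would pass with the recombinant, and a good lot could then be rejected. The rows share a pattern only, since the reason for 1C4's failure is unknown.

What to remember: 1C4 can miss the roasted-peanut protein completely unless it is reduced, so choose conditions with the purchased lot. Split a portion between buffers giving 75 mM DTT and none, heat at 95 °C for 10 minutes, and run them in well-separated lanes. Confirm loading on a Coomassie-stained duplicate. Adopt the condition that detects the natural protein, and accept a reduced doublet near 16–18 kDa as support for identity even if the non-reduced lane is empty.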